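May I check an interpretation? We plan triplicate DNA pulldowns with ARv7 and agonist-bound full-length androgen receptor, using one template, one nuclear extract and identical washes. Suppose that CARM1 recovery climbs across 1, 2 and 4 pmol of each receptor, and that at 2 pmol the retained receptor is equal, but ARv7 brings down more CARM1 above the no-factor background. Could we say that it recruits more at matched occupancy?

Comparing two things at one dose can mislead when their responses peak in different places, because one may already be declining. In these pulldowns, extra receptor can reduce coactivator recovery, even below DNA capacity and with unbound protein removed. Isoforms can have optima several-fold apart, so equal loading can make an overloaded one look weak.

For that to explain your difference, one receptor would have to be beyond its peak at 2 pmol. In the result you describe, both recover still more at 4 pmol in the same complete assay, so neither is. That is exactly where matching occupancy is valid.

Use the 2 pmol comparison as planned. Report absolute recovery and background-subtracted recovery per retained receptor, and conclude that ARv7 recruits more CARM1 at that occupancy under these conditions.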